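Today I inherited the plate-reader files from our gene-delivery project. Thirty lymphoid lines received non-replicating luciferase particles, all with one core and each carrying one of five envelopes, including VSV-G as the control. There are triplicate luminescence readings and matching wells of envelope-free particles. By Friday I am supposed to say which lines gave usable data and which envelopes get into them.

What makes a line usable? My instinct is to require VSV-G signal, but darkness there could mean that only VSV-G entry is blocked. Light from any envelope shows that the shared core works, whichever instrument detects it.

So I will keep every line where something, even a test envelope, reproducibly exceeds its envelope-free wells. Lines dark throughout stay unresolved. Dividing by VSV-G would inflate scores wherever it enters poorly, so I will compare each stock's background-subtracted, unsaturated signal with that stock's signal on a fixed susceptible line, at equal cell numbers.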